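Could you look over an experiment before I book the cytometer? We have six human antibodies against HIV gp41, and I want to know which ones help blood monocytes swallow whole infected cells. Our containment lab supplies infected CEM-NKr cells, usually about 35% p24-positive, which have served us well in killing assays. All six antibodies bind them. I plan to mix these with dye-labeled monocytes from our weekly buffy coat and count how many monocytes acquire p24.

Change the targets to primary CD4+ T cells. Killing needs only contact, but a monocyte must enclose what it swallows. CEM-NKr cells are probably too large, so all six antibodies could look inactive despite binding well.

1. Negatively select CD4+ cells from your buffy coat and activate them with phytohemagglutinin for 48 hours. Use them three to four days after infection, with 10–40% of viable cells p24-positive.
2. Coat 30,000 targets per well with 0.05–1 µg/mL antibody for 30 minutes at 37°C. Include irrelevant isotype and no-antibody wells.
3. Add 90,000 labeled monocytes for three hours.
4. Wash, stain surface CD3, fix, permeabilize, and stain p24.
5. Gate p24 on the no-antibody wells, then subtract the isotype's percentage of positive monocytes from each test percentage. Positive monocytes should lack surface CD3, which signals attached targets.

Results with the line vary between laboratories, and the size explanation is unproven. If you want to keep CEM-NKr, first run it beside primary targets with a known active antibody.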